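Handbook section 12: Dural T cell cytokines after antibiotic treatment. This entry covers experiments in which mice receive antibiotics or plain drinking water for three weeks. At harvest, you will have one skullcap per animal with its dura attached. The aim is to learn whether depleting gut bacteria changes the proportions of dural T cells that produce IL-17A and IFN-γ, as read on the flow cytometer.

These proportions come from the few cells that survive both stimulation and extraction, so sequence matters.

1. Remove the dura whole. Dissociating it before stimulation reportedly lowers viability considerably, making percentages less precise.
2. Culture it with PMA, ionomycin and brefeldin A for 4 hours at 37°C, so that cytokines accumulate while cells remain in the tissue.
3. Now digest it with collagenase D and DNase I for 30 minutes to free the cells for staining.

Supporting evidence is limited, so check live cell yields against digestion-first samples before large harvests.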